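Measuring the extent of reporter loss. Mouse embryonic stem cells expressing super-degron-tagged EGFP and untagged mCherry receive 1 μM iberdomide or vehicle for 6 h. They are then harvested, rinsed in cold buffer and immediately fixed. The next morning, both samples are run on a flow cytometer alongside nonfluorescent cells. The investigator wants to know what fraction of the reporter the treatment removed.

Compare the treated and vehicle samples directly. Using geometric means from mCherry-positive cells, calculate (EGFP − background)/mCherry, divide by the vehicle ratio, and subtract from one to obtain the fraction removed.

A dose of 0.1–1 μM causes trouble when living cells must regain the protein, because their signal rises 3 h after washout and sinks again by 6 h. Such experiments call for about 10 nM. These cells were fixed as treatment ended, so no recovery is involved. The dose is acceptable, and a loss of roughly nine tenths or slightly more is expected.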